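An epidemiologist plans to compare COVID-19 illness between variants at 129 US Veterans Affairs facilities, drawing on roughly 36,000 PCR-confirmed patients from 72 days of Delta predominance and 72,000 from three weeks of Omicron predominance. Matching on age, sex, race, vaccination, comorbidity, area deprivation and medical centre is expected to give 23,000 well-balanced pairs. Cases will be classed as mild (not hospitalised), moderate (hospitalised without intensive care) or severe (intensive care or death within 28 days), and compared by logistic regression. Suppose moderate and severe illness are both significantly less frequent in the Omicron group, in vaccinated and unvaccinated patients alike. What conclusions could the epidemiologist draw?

I notice that the variants are separated by calendar time, so I need to consider what else changed. Previous infection is not matched, and Omicron reinfected people more readily, so even its unvaccinated group could have more immunity. As a rough illustration, if 30% of Omicron patients and 10% of Delta patients had prior immunity that halved their risk, this alone would give a ratio of about 0.9. Unrecorded boosters could add to that among the vaccinated. These effects could explain a small reduction, but would struggle to explain something like a halving in both groups.

I also wonder who was tested and admitted. Diagnoses per day were about seven times higher in the Omicron period. Wider testing could have added mild cases, while crowded hospitals could have raised admission thresholds. However, home testing and incidental positives on admission would push the other way. Bed pressure is also a poor explanation for fewer severe outcomes if deaths fall too, so I would examine mortality separately.

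I think the epidemiologist could conclude that, among comparable veterans with PCR-confirmed infection, illness during Omicron predominance was less likely to involve hospitalisation, intensive care or death than during Delta predominance. Finding this in unvaccinated patients shows that vaccination alone does not explain it. A substantial reduction would support Omicron being inherently milder, although it would not measure how much of the difference belongs to the virus itself. The result would not establish a lower total hospital burden, and its size might differ outside this predominantly older, male population.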